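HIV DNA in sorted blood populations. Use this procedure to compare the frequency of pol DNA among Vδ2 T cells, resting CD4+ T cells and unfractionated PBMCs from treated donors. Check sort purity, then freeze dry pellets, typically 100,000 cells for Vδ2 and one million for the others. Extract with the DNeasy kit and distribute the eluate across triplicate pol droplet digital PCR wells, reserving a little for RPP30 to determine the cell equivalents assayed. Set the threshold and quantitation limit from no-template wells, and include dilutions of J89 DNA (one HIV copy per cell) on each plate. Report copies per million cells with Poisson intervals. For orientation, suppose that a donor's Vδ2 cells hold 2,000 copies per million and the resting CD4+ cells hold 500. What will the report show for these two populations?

The report will show about 2,000 pol copies per million Vδ2 cells and about 500 per million resting CD4+ cells, a fourfold difference with clearly separated Poisson intervals.

The Vδ2 pellet contains about 200 copies and the CD4+ pellet about 500. If roughly half of each sample reaches the pol wells, the pooled triplicates will count about 100 and 250 copies. These give rough 95% intervals of 1,600–2,400 and 440–560 copies per million, respectively.

Could starting with tenfold fewer Vδ2 cells inflate their frequency? A small pellet may extract with a different efficiency, but pol and RPP30 are measured in the same eluate, so losses cancel in the ratio. Stray positive droplets also weigh more heavily when divided by fewer cells, but that matters when only a handful of true copies are present. Here, about 75 of the 100 Vδ2 counts would have to be false to erase the difference, and such a background would be obvious in the no-template wells. The smaller input simply widens the Vδ2 interval.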